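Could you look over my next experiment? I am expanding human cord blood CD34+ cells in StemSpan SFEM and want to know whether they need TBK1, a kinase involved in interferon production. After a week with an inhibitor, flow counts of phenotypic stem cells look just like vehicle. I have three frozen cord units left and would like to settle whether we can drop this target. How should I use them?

The usual move is a higher dose, but that may leave a dependence hidden. Albumin-containing SFEM encourages differentiation and inflammatory cytokine release, which may substitute for basal interferon signaling.

Split each unit between vehicle and inhibitor in both SFEM and an albumin-free polyvinyl alcohol (PVA) medium validated for human cells. Compare inhibitor-to-vehicle ratios of absolute stem cell numbers on day 7. If the ratio is consistently lower in PVA, keep the target. The evidence for masking comes from mice, so check that PVA really lowers cytokines in your supernatants.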